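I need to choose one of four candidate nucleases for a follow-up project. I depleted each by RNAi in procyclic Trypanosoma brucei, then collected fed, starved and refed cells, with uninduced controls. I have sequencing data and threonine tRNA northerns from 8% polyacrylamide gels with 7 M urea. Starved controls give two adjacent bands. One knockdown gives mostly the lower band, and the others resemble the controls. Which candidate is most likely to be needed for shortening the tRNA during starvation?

On these gels, threonine tRNA from starved T. brucei runs higher without its CCA tail than with it, despite the loss of three nucleotides. Your knockdown with mostly lower band is therefore probably protected from trimming and is your best candidate. Reading the bands by length would suggest that it trims more, and you might discard it. Confirm the identities before committing.

1. Give priority to a direct test of the 3′ ends in both that knockdown and its control. Deacylate the RNA and ligate an adapter across a splint that accepts only a complete CCA. The lower band should shift, while the upper stays put. Restoring tails with CCA-adding enzyme is an alternative, and should bring the upper band down.
2. Check that the upper band withstands mild alkali and does not hybridize to leader or trailer probes. Depleting a nuclease could cause precursors to accumulate, so check every line.
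3. Compare the feeding conditions side by side. In controls, the upper band should emerge during starvation and clear quickly afterward.
4. Classify reads by whether the tail is whole, partial or gone, bearing in mind that it is absent from the genomic reference. Protection should mean fewer tailless reads in the starved knockdown. Library bias rules out exact agreement with the blot.
5. If you want further support, run matched tailed and tailless transcripts. They cannot settle the matter because they lack the natural modifications.
6. When the end test, reads and time course concur, calculate F = trimmed / (trimmed + intact). Do not include the 3′ half near 37 nucleotides.
7. For each line, subtract fed F from starved F, and compare that rise with the rise in its uninduced control.

Pursue the candidate whose depletion most reduces the rise across replicates. Verify depletion before dismissing the others, and establish band order separately if you extend this to other tRNAs.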